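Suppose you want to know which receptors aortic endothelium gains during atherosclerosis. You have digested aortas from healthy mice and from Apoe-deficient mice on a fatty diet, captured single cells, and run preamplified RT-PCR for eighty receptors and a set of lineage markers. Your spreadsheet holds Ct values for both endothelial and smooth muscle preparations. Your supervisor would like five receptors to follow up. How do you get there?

Your shortlist depends on which cells you call endothelial. You may be tempted to drop everything positive for the muscle marker Myh11. But preamplification picks up traces, and every fresh aortic endothelial cell can carry a little. You could have nothing left to rank.

So ask how much there is. Plot Myh11 Ct for your Cdh5-positive cells beside real smooth muscle. If there is a clear gap, try a cutoff halfway between the medians, checking that it lands in that gap. Keep cells with a later Ct or no signal, and flag any overlap.

Then get a second opinion from both lineages. Gpr116 and Eltd1 should generally be present, with Lgr6 and Mrgprf low or absent. Ptprc-positive cells can simply go.

Check the threshold in each group, because atherosclerosis lowers markers of both lineages, including Cdh5 and Myh11. The evidence for this background is thin and its source unknown, so let your own plots decide.

Now rank your receptors. Favor those that survive moving the cutoff two cycles, and distrust any that follow residual Myh11.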